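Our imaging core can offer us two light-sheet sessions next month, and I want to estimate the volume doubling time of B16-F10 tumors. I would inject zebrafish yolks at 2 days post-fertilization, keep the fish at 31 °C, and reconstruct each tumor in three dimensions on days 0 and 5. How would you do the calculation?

Fitting an exponential through two volumes assumes continuous growth, but these grafts enlarge for three days and then abruptly shrink.

Labs differ in what they see, so first follow yolk and perivitelline grafts daily at 31 °C on an ordinary fluorescence microscope, letting the curves show whether there is a peak. Switch sites if only perivitelline tumors grow.

If you need day 5 yolk tumors, prevent the drop with dexamethasone at a tolerated dose, keeping vehicle controls. For doubling time, move your second session into the rising phase and calculate elapsed time × ln(2)/ln(second volume/first volume).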